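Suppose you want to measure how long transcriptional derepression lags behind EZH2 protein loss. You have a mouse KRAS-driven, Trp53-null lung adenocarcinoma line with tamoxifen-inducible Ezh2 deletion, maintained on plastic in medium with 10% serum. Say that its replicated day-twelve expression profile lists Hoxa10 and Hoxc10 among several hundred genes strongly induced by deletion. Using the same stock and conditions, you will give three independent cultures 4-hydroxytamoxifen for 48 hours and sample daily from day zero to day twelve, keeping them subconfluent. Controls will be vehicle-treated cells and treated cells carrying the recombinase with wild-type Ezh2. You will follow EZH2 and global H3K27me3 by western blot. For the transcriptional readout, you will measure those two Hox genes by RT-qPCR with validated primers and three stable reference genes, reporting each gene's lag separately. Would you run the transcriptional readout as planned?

Removing a repressor does not guarantee transcription. A Hox gene can lose H3K27me3 and stay silent because its promoter is methylated or its activators are missing, and that varies with cell line and culture conditions. Here, though, both genes were strongly and reproducibly induced in this same stock, on the same plastic and in the same serum. I have good reason to expect two rising curves within twelve days.

Could the transcripts rise for some other reason? The treated cells with wild-type Ezh2 cover tamoxifen and recombinase effects, the vehicle cultures cover drift, and subconfluence limits changes due to crowding. Three stable reference genes make a shifting denominator unlikely. RT-qPCR measures accumulated RNA, which trails the start of transcription, but I expect that delay to be hours, against daily sampling and a mark that fades over several divisions. If the genes begin below detection, the first positive day will depend partly on assay sensitivity. Strong induction and a full daily curve make that manageable, because I can time the rise well within the measurable range.

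I also wonder whether two genes can stand for several hundred. Hox loci carry broad Polycomb domains and may respond later than other targets, so they would be a poor basis for a genome-wide lag. The plan reports each gene separately, however, and makes no such claim. Likewise, global H3K27me3 will not tell me when these particular promoters lose the mark, but my interval starts at EZH2 loss, which I measure directly. Deletion will be somewhat asynchronous, so the lags will be population averages, and the blots should reveal substantial regrowth of undeleted cells.

Sequencing every time point or labelling nascent RNA would add considerable cost for breadth or precision that I do not need. I would run the readout as planned, fixing beforehand what fraction of the day-twelve signal counts as induction. I am confident that both genes will respond, and moderately confident of placing each lag to within a day or two.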